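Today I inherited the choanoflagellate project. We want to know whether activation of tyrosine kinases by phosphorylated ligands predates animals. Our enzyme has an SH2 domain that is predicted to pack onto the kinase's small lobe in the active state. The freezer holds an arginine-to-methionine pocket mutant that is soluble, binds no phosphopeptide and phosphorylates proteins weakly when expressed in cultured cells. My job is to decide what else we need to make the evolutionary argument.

The argument assumes that methionine removed binding and nothing else. Yet a folded SH2 domain can have an altered activating surface, which might also lower phosphorylation. The evidence for such alteration is narrow, so I need to test our protein.

First I will list the contact residues from the active-state model. Then I will make ¹⁵N-labelled wild-type and mutant domains and acquire ¹H-¹⁵N HSQC spectra with no ligand, keeping pH, salt, temperature and concentration equal. Assigning the backbone will take ¹³C/¹⁵N-labelled material.

Good peak dispersion only tells me that the domain folds. The real work is calculating Δδ = √[ΔδH² + (0.14 × ΔδN)²] for each residue. Taking the nearly stationary peaks as background, I will flag anything about two standard deviations above it, plus peaks that disappear, and see where these fall on the model.

A cluster restricted to the pocket favours a clean binding defect. Overlap with my contact list makes the mutant ambiguous, although removing a charge can shift peaks without weakening a contact. In that case I will screen other substitutions or try stimulating purified wild-type enzyme with phosphopeptide.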